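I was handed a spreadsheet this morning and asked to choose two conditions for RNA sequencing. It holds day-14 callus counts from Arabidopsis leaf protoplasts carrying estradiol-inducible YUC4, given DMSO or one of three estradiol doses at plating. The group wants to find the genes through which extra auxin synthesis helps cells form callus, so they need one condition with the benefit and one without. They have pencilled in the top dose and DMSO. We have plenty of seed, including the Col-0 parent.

Every row comes from the transgenic line, so nothing tells me that DMSO means off. The XVE switch can leak, and a little YUC may be enough. If so, the DMSO cells already have the benefit and the top dose may overshoot it. We could sequence the pair with our labels effectively reversed.

I need new counts first. I will isolate Col-0 alongside the line three times, plate at equal density, and give both genotypes no treatment, DMSO and each dose. I will treat separate wells at plating and just before the first divisions, probably day 4. The evidence favoring later induction is narrow, so I want to see both.

Then I will compare calli per protoplast between genotypes under each treatment, zero included, blocking by isolation and correcting for multiple tests. RT-qPCR will show whether the uninduced transcript exceeds Col-0, and a second line will check for insertion effects.

For sequencing, I will take the treatment with the clearest transgenic advantage and submit both genotypes under it. That treatment might be DMSO.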